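The oil-mist assay is meant to tell which bacterial colonies have the most surfactant activity, from the width of their halos. I've been reading that width also rewards molecules that travel well. A staphylococcus with a smaller halo can have the most active extract, probably because its barely soluble peptides stay put.

My other reading was on ion-conductance microscopy, which maps height with a hovering pipette. Its clearance narrows over strong charge of either sign, so those regions look sunken, even after averaging scans at opposite voltages. Both methods fold an unwanted property into the answer, and repeating the measurement leaves it there.

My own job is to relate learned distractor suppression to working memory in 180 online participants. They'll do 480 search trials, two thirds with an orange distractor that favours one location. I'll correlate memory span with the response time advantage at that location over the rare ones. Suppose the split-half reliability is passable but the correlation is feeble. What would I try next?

I'm tempted to add sessions, but my measure is the portion of a delay that someone avoids, and the delay varies too. A person with little to lose can't gain much. So capture is my version of mobility or charge. If people with high spans are captured less, their scores will be held down, possibly hiding a real learning advantage. I might wrongly decide that memory is irrelevant.

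I would turn first to the distractor-absent trials, which I had thought of as filler. Rare-location minus absent time gives capture. Since both scores contain the rare-location mean, and adjusting for a noisy score leaves some confounding, I'll fit all three conditions and span in a hierarchical model, and report raw and capture-adjusted correlations.

The passable reliability needs testing too, for a separate reason: it can mostly vanish once a few extreme people are removed. I'll flag bivariate outliers on the odd-even plot, then redo reliability and the correlations without them. With reliability near zero, I'll call a null uninformative.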